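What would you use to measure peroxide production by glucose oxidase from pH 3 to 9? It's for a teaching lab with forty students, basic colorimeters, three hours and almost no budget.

I'd use the ferrous xylenol orange (FOX) assay. It costs pennies, and its acid stops the enzyme.

Have pairs incubate enzyme with 50 mM glucose for five minutes in 20 mM buffer (formate, acetate, Bis-Tris or Tris, avoiding citrate and phosphate, which bind iron). Add 0.1 mL to 2 mL fresh reagent containing 250 µM ferrous ammonium sulfate, 100 µM xylenol orange, 100 mM sorbitol and 25 mM sulfuric acid. After 30 minutes, read at 560 to 590 nm against 0 to 100 µM peroxide standards. Give each pair one pH and have them make their blank and standards in that same buffer, since buffer and pH may change the colour yield despite the acid. Comparing their slopes will show whether it matters here.

Make the glucose the day before so its anomers equilibrate, and find an enzyme dilution that stays on scale at pH 5.5. Without xylenol orange, acidified iodide with molybdate and starch also works.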